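Cross-linking the bacterial clamp protein ParB in its closed form is meant to measure its loading onto DNA. But normal ParB gives almost no signal in cells, even while coating its chromosomal sites, probably because it springs open again so soon.

Pharmacologists measure uridine inside cells to gauge uptake. Blocking other transporters more thoroughly can unexpectedly raise the control reading, possibly by shutting uridine in. Apparently, each measurement of input is also answering to output.

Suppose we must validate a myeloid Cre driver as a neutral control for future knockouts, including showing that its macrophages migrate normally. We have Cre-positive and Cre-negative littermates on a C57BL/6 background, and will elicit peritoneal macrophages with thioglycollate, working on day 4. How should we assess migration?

Simply counting would have the same weakness. Macrophages in the cavity are our closed clamps or intracellular uridine, and emigration empties the pool. If the driver hindered movement in both directions, retention could cover for weak recruitment, and we'd certify a faulty control.

A normal late count can leave a migration defect invisible, plausibly in just this way, so make the cells move. Give each genotype 1.25 µg intraperitoneal LPS or PBS on day 4, lavage four hours later, and compare the fractions retained. Wild-type counts must clearly fall. Regardless of the outcome, run 18-hour transwells with and without 10 ng/mL MCP-1, using cells that never saw LPS. Accept the driver only when both assays meet prespecified equivalence margins.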